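A routine PCR test is supposed to tell food laboratories which serotype of Listeria they have, using a few genes as stand-ins for its surface antigens. Some strains have gained or lost those genes, and give the bands of serotype 1/2b while belonging to another. Repeating the test simply repeats the mistake.

Immunologists use the protein CD4 to pick out helper T cells, trusting from work in mice that B cells lack it. In rat spleen, a large group of B cells carries it and inflates the tally. The biology differs, but each identifier has been trusted beyond the range in which it was unique.

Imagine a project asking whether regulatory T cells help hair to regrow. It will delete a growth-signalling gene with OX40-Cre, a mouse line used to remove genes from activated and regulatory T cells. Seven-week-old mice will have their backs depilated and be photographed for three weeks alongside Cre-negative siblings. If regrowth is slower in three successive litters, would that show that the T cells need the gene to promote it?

Once again a lone identifier is standing in for a cell type, and anything else that shares it will be lumped in. Cre activity is the counterpart of the bands or the CD4 stain, and the overlooked population includes the cells that build hair. Their defect could be reported as an immune one, and three litters would reproduce it as faithfully as three PCRs.

So the result would not establish that claim. This knock-in recombines extensively in the epidermis and hair follicles of healthy mice, and the animals should be regarded as combined T cell and keratinocyte knockouts. Give mutant or control marrow to irradiated Cre-negative hosts, and confirm engraftment after eight to twelve weeks. Also give normal marrow to mutant and control hosts. Slow regrowth that tracks the host points to skin, whereas a T cell effect should travel with the marrow.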